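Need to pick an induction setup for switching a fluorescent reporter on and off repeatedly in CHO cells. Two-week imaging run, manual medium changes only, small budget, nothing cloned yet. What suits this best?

I'd use Tet-On 3G driving a destabilised green reporter such as d2EGFP, in an all-in-one piggyBac or Sleeping Beauty vector. Doxycycline is cheap, the parts are on Addgene, and a stable pool takes two to three weeks to select. The short-lived reporter matters most, because ordinary GFP lingers for days and blurs the cycles together.

- Titrate dox from 10 to 1,000 ng/mL and take the lowest dose that images well, since it washes out faster.
- Start with 12 to 24 hours on and 48 to 72 hours off, which gives three to five cycles in two weeks.
- To switch off, wash three times with warm medium and change it again two to four hours later, as dox leaches back from cells and plastic.
- Use tetracycline-free serum, and sort or pick clones if the pool is leaky or patchy.

Cumate induction is a good alternative if you need Tet for another gene. If you need switching within hours, a DHFR-degron reporter stabilised with trimethoprim is cheap and usually faster, though it controls protein stability and can have more background.

Pilot one full cycle first, and plan for crowding, because CHO cells will overgrow well before day 14. Seed sparsely and split during the off phases, or try 1 to 2% serum if you need to follow the same fields.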